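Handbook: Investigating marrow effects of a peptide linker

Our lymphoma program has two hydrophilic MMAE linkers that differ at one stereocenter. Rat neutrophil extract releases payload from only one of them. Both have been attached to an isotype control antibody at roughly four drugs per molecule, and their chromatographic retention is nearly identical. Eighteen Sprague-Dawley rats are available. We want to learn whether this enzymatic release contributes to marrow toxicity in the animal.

1. Verify similar nonspecific binding, since it could confound the comparison. Incubate fluorescently labeled conjugates in plasma for 96 hours at 37 °C, then quantify high-molecular-weight species by size-exclusion chromatography.
2. Assign six rats each to vehicle and the two conjugates. Inject 10 mg/kg intravenously on days 1, 8, 15 and 22. Repetition matters most: the customary one-dose screen appears chiefly to detect hydrophobicity-driven injury and can miss slower damage from cleavage.
3. Take predose neutrophil and reticulocyte counts on day 8. Normal values are expected, so continue without escalating. A wide gap this early warrants rechecking binding and clearance, while severe depletion in both arms warrants a lower dose.
4. Repeat counts before dosing on day 22 and on day 29, making this late contrast the primary endpoint. Confirm that antibody exposure matched.
5. Score sternal and femoral myeloid and erythroid cellularity on day 29. Greater late depletion with the cleavable linker supports a contribution from cleavage, without identifying the enzyme or site. The schedule is provisional, and the fewest doses needed is unknown.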